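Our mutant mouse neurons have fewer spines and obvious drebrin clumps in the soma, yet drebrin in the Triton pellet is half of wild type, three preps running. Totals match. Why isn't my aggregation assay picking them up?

Your Triton pellet is probably measuring drebrin bound to spine F-actin, which is normally Triton-insoluble. Fewer spines would mean less pelleted drebrin, and the clumps either dissolve or are outweighed by that loss.

- Start by extracting live coverslips with your Triton buffer for a few minutes, then fix and stain for drebrin and with phalloidin, alongside unextracted controls.
- If the clumps vanish, they are Triton-soluble, so quantify them by imaging.
- If they survive and bind phalloidin, suspect actin-rich accumulations. Stain for cofilin too, since phalloidin misses cofilin-actin rods.
- If they survive without actin, re-extract the pellet with 1 M NaCl plus DNase I, then twice with RIPA or 1% sarkosyl, then urea, and blot each fraction for drebrin and actin. True aggregates should be enriched in the mutant's final fraction. Trust that fraction only if actin is gone and a known aggregate, run in parallel, remains. Strengthen the washes if actin persists, and ease them if the aggregate disappears.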